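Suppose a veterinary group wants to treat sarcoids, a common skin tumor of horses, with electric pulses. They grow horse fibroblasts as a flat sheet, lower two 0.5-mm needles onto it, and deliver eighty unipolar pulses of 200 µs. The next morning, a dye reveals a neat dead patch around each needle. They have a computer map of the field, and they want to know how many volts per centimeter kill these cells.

Reading the map at that border could fool you twice. Lethal pulses of roughly 100 µs or longer can blanket a thin cathode with bubbles, changing the field unpredictably at both needles. Overnight, dead cells detach and survivors move in, shrinking the patch and inflating your answer. So repeat with a wider cathode, say 1.2 mm, and stain at 2–4 hours. Recompute the map, then read the field at the border beside the thin anode. Results differ between labs, so watch for gas and compare staining times yourself.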